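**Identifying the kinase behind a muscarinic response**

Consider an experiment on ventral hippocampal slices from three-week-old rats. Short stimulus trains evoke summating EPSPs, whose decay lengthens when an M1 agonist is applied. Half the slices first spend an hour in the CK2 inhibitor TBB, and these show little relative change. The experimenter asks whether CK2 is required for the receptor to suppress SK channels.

An EPSP can be lengthened by CK2 inhibition alone, even when SK channels are already silenced. Little further slowing may then be possible, although the agonist still suppresses SK. Relative measurements disguise this altered starting point.

The appropriate readout is apamin-sensitive tail current. Under voltage clamp, measure tails before agonist (B), during agonist (A) and after adding 100 nM apamin (P). If CK2 is required, (A − P)/(B − P) lies closer to 1 in TBB than in vehicle. Because reports conflict, inspect raw baseline decay in your own slices too.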